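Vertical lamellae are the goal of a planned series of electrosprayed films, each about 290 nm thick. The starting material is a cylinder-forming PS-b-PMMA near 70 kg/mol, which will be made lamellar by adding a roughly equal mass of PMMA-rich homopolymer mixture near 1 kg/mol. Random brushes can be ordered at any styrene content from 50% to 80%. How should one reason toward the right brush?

A neutrality rule records which brushes gave vertical domains in particular neat films. These blends differ in formulation and processing, so the familiar 55–60% styrene for lamellae supplies only a first guess. Indeed, such blended lamellae can stand throughout on 69% styrene, or be mixed, depending on composition.

It follows that each blend needs its own measurement. Since a top view cannot reveal buried domains, spray and anneal the blend on a candidate brush, then combine grazing-incidence X-ray scattering with cross-sectional SEM. Choose that brush once the lamellae stand through the entire thickness.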